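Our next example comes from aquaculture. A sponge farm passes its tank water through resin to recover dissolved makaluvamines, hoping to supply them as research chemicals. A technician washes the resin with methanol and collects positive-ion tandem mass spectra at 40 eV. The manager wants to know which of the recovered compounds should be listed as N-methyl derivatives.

Base each listing on the precursor formula and core fragments, or on a matching reference spectrum. You want an additional CH₂, 14.0157 Da, in both the intact ion and its core, which takes the core from m/z 188.0818 to 202.0975. Why not simply watch a methyl fall off? Because these alkaloids can expel •CH₃ and CH₄ without having a methyl group, apparently through rearrangement. The farm would mislabel its stock. Even the better approach is unvalidated, so call the assignments putative and try it on methylated and methyl-free standards.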